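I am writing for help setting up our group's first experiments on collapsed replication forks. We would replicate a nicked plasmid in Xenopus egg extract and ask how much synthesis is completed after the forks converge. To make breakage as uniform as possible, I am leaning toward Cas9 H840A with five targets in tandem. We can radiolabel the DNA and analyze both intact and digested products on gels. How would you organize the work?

I would settle the substrate first. In this extract, five tandem H840A targets collapse converging forks efficiently but yield no detectable completion, so you could wrongly conclude that such forks cannot finish repair. One target gives inefficient collapse with detectable, highly variable synthesis. Lingering Cas9 might obstruct repair, though products running outside the scored band could also contribute.

If any nick will do, alternate six tet operators with five Nb.BsmI sites on one strand, then nick and gel-purify the plasmid. Prebind about 36 μM Tet repressor for one hour and put 5 μM in the nucleoplasmic extract mix to inhibit resealing. Leave repressor out for the no-collapse control. Expect nearly complete collapse and control-level synthesis, often with repeats deleted.

If you need Cas9, proceed as follows.

1. Run one-target and five-target plasmids together in several independent experiments, each with a nuclease-dead control. Add the complex 20 minutes into the 30-minute licensing incubation.

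2. Calculate collapse from early undigested linear (L) and circular (C) monomers as f = 2L/(L + C). Should the loading control obscure the linear band, use f = 2(1 − R) for both plasmids. R is the circular monomers' lane share just after replication over their maximum share without collapse. Too high an f creates apparent repair.

3. Purify and digest at 120 minutes. Normalize the nick-spanning fragment to one Cas9 cannot nick and to the no-collapse reaction.

4. Subtract the no-repair expectation, 1 − f/2, adjusted for replication efficiency. Divide by f/2 to compare repair per collapse.

5. Examine whole lanes and characterize any smears or shifted bands before declaring repair absent.

If neither plasmid exceeds the expectation, test your extract with the repressor-protected nicks. Retain the array if it clearly exceeds it and equals one target per collapse. If it repairs less, build your assay on one target or the protected nicks.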